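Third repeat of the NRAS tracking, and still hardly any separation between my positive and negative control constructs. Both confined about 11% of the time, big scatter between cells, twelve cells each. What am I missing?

My best bet is that 11% is mostly the background of your confinement measurement. Random walks produce apparent confinement by chance, especially in short tracks, and active Ras pauses can be brief enough to disappear within the analysis window. I would test this before doing a fourth repeat.

Simulate pure Brownian tracks with your diffusion coefficient, track lengths and localization error, and run them through the same script. If they score near 11%, the metric is the problem. Compare step-size distributions instead, or fit two or three diffusive states with something like vbSPT, and take the slow fraction per cell. Also look for stationary spots outside the cells, since dye on the glass adds a floor to both constructs and calls for cleaner coverslips and longer washes. For new movies, aim for 10 to 20 ms frames and roughly 0.1 spots per µm² or fewer.

The next suspect is expression. Excess NRAS can outnumber its binding partners, so most molecules diffuse freely whatever their nucleotide state, and sparse labeling hides how much is there. Plot each cell's score against total expression, using a saturating second dye color if you have a Halo or SNAP tag. If only the dim cells separate, move to a weak or inducible promoter.

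Then consider the controls themselves, and start here if your negative is S17N in stimulated cells. Despite being inactive, it holds on to slow exchange factors such as SOS1 at the membrane, so it can be confined as much as an active mutant, or more. This may not hold for NRAS in your cells, so check whether it scores above the NRAS membrane anchor alone, which is a cleaner negative. If your negative is wild-type, serum-starve for at least four hours. Compare against Q61R or G12V, and confirm that the tagged constructs differ by RAF-RBD pull-down and phospho-ERK.

Twelve cells per group only reliably detects a difference of about 1.2 standard deviations, so next time aim for 25 to 30, alternating constructs within the session. If a verified positive still overlaps with the anchor or starved wild-type at low expression, confinement may not report NRAS activity in your cells, and I would switch to RAF recruitment or BRET.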